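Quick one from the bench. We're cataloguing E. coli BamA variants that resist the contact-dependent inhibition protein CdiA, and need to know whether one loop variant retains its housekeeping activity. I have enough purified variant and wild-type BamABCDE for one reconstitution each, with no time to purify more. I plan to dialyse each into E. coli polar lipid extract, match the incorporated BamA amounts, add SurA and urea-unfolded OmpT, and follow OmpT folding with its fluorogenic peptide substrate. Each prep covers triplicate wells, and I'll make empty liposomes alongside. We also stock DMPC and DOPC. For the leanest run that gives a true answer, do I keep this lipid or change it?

The assay stands or falls on the rate of BAM-assisted folding relative to unassisted folding. Thin phosphatidylcholine bilayers such as DMPC admit outer membrane proteins comparatively easily, particularly near their phase transition, which could flatter a defective variant. DOPC is thicker but lacks the native headgroups. Polar extract, roughly two-thirds phosphatidylethanolamine with phosphatidylglycerol and cardiolipin, strongly slows spontaneous insertion while supporting BAM activity. It should give the widest useful separation between a working complex and a dead one.

The obvious objection is that the extract does not reproduce the asymmetric, lipopolysaccharide-rich outer membrane. Neither stocked lipid fixes that, and the question here is whether the complex can still fold a substrate. OmpT activity does depend on its lipid surroundings, but those are shared by both preparations. The wild type establishes that the reporter works, and empty liposomes given the same mixture reveal any signal arising without BAM.

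Saturation deserves more thought. Each folded OmpT cleaves many peptides, so even a slow complex can eventually exhaust the substrate and reach the wild-type plateau. Following the time course, as planned, preserves the difference in the rising portion. Residual urea and SurA affect both reactions equally and provide no reason to alter the membrane.

The single reconstitution is the real limit on precision. Triplicate wells measure pipetting scatter, while orientation and vesicle quality may differ between preparations despite matched BamA. Such variation could plausibly account for a few tens of percent, but is unlikely to make an inactive complex look substantially active. That is adequate for cataloguing retained function, and splitting scarce protein among lipids would only weaken the comparison.

Keep the E. coli polar lipid extract and run the experiment as planned. I am confident it is the right lipid for deciding whether the variant retains folding activity. With one reconstitution each, do not report a modest rate difference as a defect.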